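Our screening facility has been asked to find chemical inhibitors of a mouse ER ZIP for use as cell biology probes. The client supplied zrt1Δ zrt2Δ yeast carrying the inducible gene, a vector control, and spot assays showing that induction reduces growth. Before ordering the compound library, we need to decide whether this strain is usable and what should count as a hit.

A hit rule requires knowing how transport affects growth, so begin with the zinc. Every ion leaving the ER enters the cytosol. Induction can therefore harm cells through luminal shortage, cytosolic surplus, or protein burden unrelated to transport. Poor uptake does not exclude a surplus, because this zinc comes from inside.

Now consider each treatment. Extra zinc could aggravate either a surplus or an already burdened cell, so worsening cannot validate the screen. An intracellular chelator should relieve only the surplus. It follows that chelator rescue is the discriminating test.

Spot both strains on galactose with and without 20 µM TPEN, decreasing it if the control is impaired. Calculate R as ZIP-strain growth with TPEN minus ZIP-strain growth without it. Require a reproducibly positive R as well as a narrower gap between strains.

If that holds, count restored growth as a provisional hit, then exclude chelators and compounds that block induction. If not, the screen remains unvalidated. Few data support generalizing across ZIPs, so confirm that a transport-dead mutant loses the defect.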